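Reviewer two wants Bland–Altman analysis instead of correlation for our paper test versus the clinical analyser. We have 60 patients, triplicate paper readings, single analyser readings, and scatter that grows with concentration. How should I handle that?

Do the Bland–Altman analysis on log-transformed values, which is the standard remedy when scatter grows with concentration. The reviewer is right, as correlation can be excellent even when two methods disagree badly.

Take natural logs of all readings. For each patient, subtract the log analyser value from the mean of the three log paper values, giving 60 differences. Don't treat the 180 readings as independent. The mean difference is your bias, and the limits of agreement are the bias plus or minus 1.96 standard deviations. Exponentiate these to get ratios, so limits of 0.80 and 1.30 would mean that paper reads between 20% below and 30% above the analyser for about 95% of patients. Plot the ratios against the geometric mean of the two methods on log axes.

Those limits describe an average of three readings. If the test will be used as a single reading, they are too narrow, so add two thirds of the within-patient variance of the log paper readings to the variance of the differences before taking the square root. That within-patient variance is simply the average of the 60 triplicate variances. Single analyser readings are fine, although you can't estimate the analyser's repeatability from them.

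Report the bias and limits with 95% confidence intervals, plus the paper test's repeatability CV. With 60 patients, each limit is uncertain by roughly 0.44 standard deviations either way. For the adjusted limits, bootstrap by resampling whole patients. Compare them with a clinically acceptable difference justified independently of your results, and say how many patients were misclassified at any decision threshold.

Check that the log plot has a level, even spread. If it slopes, or logging exaggerates the scatter near the detection limit, use regression-based limits that vary with concentration. Bland and Altman's 1999 paper in Statistical Methods in Medical Research covers logs, replicates and the regression approach, so it is the one to cite in your response.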